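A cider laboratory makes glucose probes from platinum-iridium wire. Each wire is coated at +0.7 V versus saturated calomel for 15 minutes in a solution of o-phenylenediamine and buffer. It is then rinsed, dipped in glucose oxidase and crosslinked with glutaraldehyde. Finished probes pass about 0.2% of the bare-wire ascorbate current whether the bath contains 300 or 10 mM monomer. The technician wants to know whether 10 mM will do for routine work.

The usual approach is to accept the most dilute bath that still blocks ascorbate. Its flaw is that blocking says nothing about enzyme content, which matters when the growing film must also trap the enzyme.

To see whether that applies, follow each current to its source. Ascorbate crosses the polymer and is oxidized at the metal, so its current reports on the barrier. Glucose must first meet active enzyme, giving J = Jmax/(1 + KM/[glucose]). At low glucose, the slope is roughly Jmax/KM, and Jmax reflects active loading. With enzyme in the deposition bath, diluting the monomer can therefore cut sensitivity by tens of times while the barrier stays sound. Laboratories disagree about that trend, so anyone entrapping enzyme should check it against 300 mM controls.

Here, however, the enzyme is added after the film has formed. Loading comes from the dipping and crosslinking, so there is no entrapment for dilution to spoil. The permeability test answers the question, and 0.2% lies within the expected 0.1–0.3%. Adopt 10 mM, and confirm the probes with the normal glucose calibration.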